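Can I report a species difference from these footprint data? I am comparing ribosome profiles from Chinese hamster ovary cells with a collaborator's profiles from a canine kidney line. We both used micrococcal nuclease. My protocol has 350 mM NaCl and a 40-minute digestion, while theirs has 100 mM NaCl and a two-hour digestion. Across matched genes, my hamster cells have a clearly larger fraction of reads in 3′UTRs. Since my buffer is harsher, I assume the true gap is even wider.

Not yet, because both protocol differences could push the result in the direction you see. Salt at 350 mM does not clear out 3′UTR footprints. With this enzyme it tends to leave more of them, perhaps by reducing its activity. Longer digestion, meanwhile, erodes them faster than coding footprints. Identical cells could show a gap under your two protocols.

The quickest test is to put one hamster lysate through both. Do this before assuming anything, as the effect has not been consistent across laboratories.

Then prepare both lines with the same salt, detergent and ribosome isolation. Titrate the nuclease for each, and select doses giving similar sucrose gradient profiles, fragment lengths and 18S rRNA read fractions. Copying the unit count is not enough.

Finally, for genes with at least 100 reads, plot 3′UTR reads divided by all reads on that mRNA against 3′UTR length divided by transcript length, since lengths differ between species. Any remaining gap is a candidate difference between these cell lines, though it would not establish 3′UTR translation.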